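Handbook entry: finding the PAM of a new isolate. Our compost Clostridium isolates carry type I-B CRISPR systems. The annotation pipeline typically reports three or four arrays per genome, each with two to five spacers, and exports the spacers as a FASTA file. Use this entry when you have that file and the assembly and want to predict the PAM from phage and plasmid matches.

1. Group arrays by repeat family and orient them against a characterized relative, because predicted directions can be backward.
2. Before any search, stack distinct spacers by each end and calculate the commonest base's frequency per column. This step matters most, because software can assign part of a short array's repeat to every spacer.
3. Return any run of nearly invariant terminal columns to the adjoining repeat, cutting where conservation collapses. Each retained base adds about 0.75 mismatches to real targets, and a 5′ block hides the PAM inside the apparent match. Leave single conserved bases, which may reflect chance or acquisition bias.
4. Extend the outermost repeat equally, and confirm that internal repeats agree, since outer copies often diverge.
5. Search the corrected spacers, excluding CRISPR arrays. Extend hits to full length before filtering, since partial alignments conceal mismatches.
6. Plot ten bases per side from nonredundant targets on the spacer-matching strand. Expect a motif touching the 5′ end, supported by several spacers, and record it as provisional until an interference assay confirms it.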